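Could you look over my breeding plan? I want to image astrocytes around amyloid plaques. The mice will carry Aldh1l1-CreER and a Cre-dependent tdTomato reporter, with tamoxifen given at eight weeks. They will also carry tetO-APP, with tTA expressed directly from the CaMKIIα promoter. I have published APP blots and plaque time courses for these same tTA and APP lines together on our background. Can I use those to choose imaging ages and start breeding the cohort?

The usual approach is to plan from published performance, and its weakness is that performance may not carry over to a new combination. That matters when CreER must unlock a Cre-dependent tTA converter to drive APP. In such crosses, ztTA can give no detectable transgene despite its strong promoter, so ROSA-LNL-tTA is the better starting point and a pilot comes before expansion.

Your tTA comes straight from the CaMKIIα promoter. Cre only labels astrocytes, and APP expression requires no stop-cassette excision. Your published figures also describe the very pair you will use, so go ahead.

1. Breed the cohort, keeping the diet and any doxycycline schedule matched to the published conditions.
2. Choose imaging ages from the published plaque time course.
3. Give tamoxifen as planned and check astrocyte labeling.
4. Confirm APP routinely in the first tissue you collect. Use 6E10 for human protein and Y188 for total protein, dividing APP/GAPDH by the mean ratio in nontransgenic littermates.

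You have no need to compare converters or delay breeding.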